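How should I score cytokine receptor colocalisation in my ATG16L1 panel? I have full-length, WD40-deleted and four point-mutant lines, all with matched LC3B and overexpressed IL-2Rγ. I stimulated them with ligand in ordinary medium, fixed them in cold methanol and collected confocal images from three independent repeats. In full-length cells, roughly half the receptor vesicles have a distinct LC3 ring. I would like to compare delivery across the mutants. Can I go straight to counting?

Yes, count the images you have.

Ligand-only experiments run into trouble when a receptor passes through LC3-positive compartments so quickly that fixation rarely catches it there. Even full-length cells then sit near background. This is the probable explanation for the scarce overlap of IL-10RB, for which bafilomycin A1 pretreatment is used to bring out the signal.

Your full-length cells already have LC3 rings on about half their receptor vesicles. That leaves plenty of room to detect a decrease, and it fits the ability of overexpressed IL-2Rγ to overlap with LC3 without any drug. Bafilomycin would add extra autophagosomes and disturb trafficking to solve a problem you do not have.

I would analyse the images in this order.

1. Hide the genotype labels and choose cells with comparable receptor expression, without looking at their overlap.
2. Set one rule for identifying receptor vesicles and one for calling them LC3-positive. Apply both unchanged to every line.
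3. For each cell, divide the number of LC3-positive receptor vesicles by the number of all receptor vesicles.
4. Plot the total vesicle count as well, so that a change in uptake is not confused with a change in delivery.
5. Shift the LC3 channel sideways within the cell and score again to estimate coincidental overlap.
6. Average the cells within each repeat, and treat the three repeats as your replicates.
7. Check that the full-length and deletion lines differ clearly. If they do, calculate (mutant − deletion)/(full-length − deletion) for each repeat. A value near one indicates normal delivery, and a value near zero indicates behaviour like the deletion.

If the controls turn out alike, report the raw fractions and leave the mutants unranked. Small differences between mutants deserve weight only if they recur across repeats. Also keep your claim to colocalisation, because these images cannot establish which membrane carries the lipidated LC3.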